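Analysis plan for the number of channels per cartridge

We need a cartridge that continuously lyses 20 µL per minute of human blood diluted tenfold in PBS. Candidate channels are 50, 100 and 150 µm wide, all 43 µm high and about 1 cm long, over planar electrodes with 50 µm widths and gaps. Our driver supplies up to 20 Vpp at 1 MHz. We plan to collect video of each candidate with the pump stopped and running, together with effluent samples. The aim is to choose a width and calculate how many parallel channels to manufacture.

The channel count depends on the fastest flow that each width can clear, so only flowing runs will enter the calculation. Stationary red cells can settle on electrode centres and remain intact in a chip that lyses them under flow. The evidence is only a passing observation, but excluding a width on stopped footage could discard a working design.

1. Each run will begin with 10 seconds of unpowered pumping to confirm that intact cells exit.
2. We will apply the voltage and film the widened inlet and outlet together at 30 frames per second. A run clears if moving cells vanish from the outlet within about 20 seconds while still entering the inlet, and reappear after switch-off.
3. A calibrated sensor will track the outlet. Runs must stay well below 55 °C, where heat alone ruptures red cells, and chips will cool between runs.
4. We will test 16, 18 and 20 Vpp over a range of speeds, because faster flow needs more voltage. At 20 Vpp we expect visual clearing up to roughly 50 mm/s in the 50 µm channel, but only a few millimetres per second in the wider ones.
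5. We will confirm the fastest passing settings by counting effluent cells, including a power-off flush, since upstream trapping could also empty the outlet.
6. Capacity in µL per minute is 60 × width × height × mean speed, with lengths in millimetres and speed in mm/s. A 50 µm channel working at a mean of 40 mm/s would carry about 5.2 µL per minute.
7. We will divide 20 by the confirmed capacity and round up, which gives four channels in that example.

An uncooled chip can reach 55 °C within a minute, so we will check the assembled cartridge over its full running time. We will manufacture the layout with the fewest channels that still lyses the sample and stays cool at the target flow.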